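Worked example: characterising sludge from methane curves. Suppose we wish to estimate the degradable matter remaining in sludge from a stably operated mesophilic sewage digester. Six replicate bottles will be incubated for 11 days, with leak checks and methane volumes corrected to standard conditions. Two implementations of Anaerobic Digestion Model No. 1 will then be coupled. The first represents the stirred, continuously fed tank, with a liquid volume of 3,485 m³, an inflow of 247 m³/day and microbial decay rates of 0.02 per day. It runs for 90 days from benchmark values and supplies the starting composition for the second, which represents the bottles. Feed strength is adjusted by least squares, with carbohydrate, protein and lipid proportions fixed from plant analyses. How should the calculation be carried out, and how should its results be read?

The straightforward approach is to choose a feed strength, run the tank for 90 days and pass its final liquid composition to the bottle model, with flows set to zero and the headspace matched to the bottles. Simulated methane is compared with the six measured curves, and both models are rerun at each new feed strength until the squared error is minimised. The degradable matter in the best-fitting tank output is the estimate sought.

This would mislead if the tank still reflected its benchmark starting values at day 90. Its retention time is 3,485/247, or about 14.1 days, so the run covers 6.4 retention times. Even an inert component, removed only by washout, retains just exp(−6.4), or about 0.2%, of its initial offset. Degradable particulates settle faster because they are also broken down. Biomass adjusts at roughly the dilution rate plus the decay rate, about 0.09 per day, leaving around 0.03%. Much slower settling would require a population near washout or strong inhibition, which is not expected for a stable digester. These remnants are far below ordinary scatter between bottles.

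Ninety days is therefore sufficient. The fitted feed strength is an effective value, conditional on the chosen kinetics and proportions, and the corresponding degradable COD can be read as the steady-state content remaining in the sludge, reported in kg COD/m³ with uncertainty from the replicate bottles.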